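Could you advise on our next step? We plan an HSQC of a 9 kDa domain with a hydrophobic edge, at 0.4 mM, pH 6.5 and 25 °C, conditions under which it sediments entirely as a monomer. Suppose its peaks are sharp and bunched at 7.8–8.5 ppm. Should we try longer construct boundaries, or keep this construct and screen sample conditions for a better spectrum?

Concentrating a sticky substance can bury its signal in clusters, so I see why you hesitate. With proteins, a folded core becomes invisible inside slowly tumbling aggregates, and only disordered-looking peaks survive. Dilution and CHAPS can expose that core, though binding then needs checking without detergent.

All of that requires large particles, however. Your domain is monomeric at the very concentration and conditions you will use, so there is no aggregate to break up.

Take the sharp, bunched peaks as evidence that this construct lacks a stable fold. Go ahead with longer boundaries, restoring any conserved flanking residues, and assess the new constructs by ordinary HSQC.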